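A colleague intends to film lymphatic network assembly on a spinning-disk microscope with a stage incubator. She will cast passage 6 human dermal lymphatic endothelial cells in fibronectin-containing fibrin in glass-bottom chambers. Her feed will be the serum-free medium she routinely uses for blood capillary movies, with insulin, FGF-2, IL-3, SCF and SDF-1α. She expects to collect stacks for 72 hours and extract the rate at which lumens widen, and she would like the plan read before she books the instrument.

The imaging schedule is reasonable, but the medium would leave her with few lumens to follow. On those five factors alone, dermal lymphatic cells make mainly cords, and the few tubes appear to disintegrate. This happens in fibrin as well as collagen, however well the medium serves blood endothelial cells.

The essential revision is to include forskolin, IBMX, SB239063 and tubacin in the very first feed. The cells then build branching networks with open lumens in two to three days, with no need for VEGF-C or phorbol ester.

She should prepare the medium before casting. Its base is Medium 199 with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α. To this she should add 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. Because the matrix is fibrin, the medium also needs aprotinin and extra glucose.

She can then cast the cells at 2 million/mL, let the fibrin polymerize, and feed at once, before carrying the chambers to the microscope. Imaging positions should be chosen in advance. At 48 hours she should pause acquisition and exchange the medium, keeping every factor, drug and supplement.

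At 72 hours she should fix the filmed gels, stain for CD31 and inspect confocal cross-sections to confirm that the spaces she tracked are lumens. Companion gels stained with toluidine blue will provide tube area at predetermined positions.

Her cell source, passage and matrix all lie within the range where this recipe holds. A movie running past 72 hours would need its own check, but hers does not. She should book the three days and run them with all four drugs present from the start.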